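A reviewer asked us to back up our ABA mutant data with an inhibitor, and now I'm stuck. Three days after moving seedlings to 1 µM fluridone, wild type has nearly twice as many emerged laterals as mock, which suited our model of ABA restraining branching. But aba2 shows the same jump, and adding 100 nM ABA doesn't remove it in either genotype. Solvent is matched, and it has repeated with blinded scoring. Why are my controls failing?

Your controls are probably working, and they are telling you that the extra laterals are largely independent of ABA depletion. If depletion were responsible, aba2 should respond less and added ABA should reverse the effect. Fluridone blocks phytoene desaturase, so it also depletes carotenoids and their other signalling products and causes photodamage. After transfer, it increases laterals on the existing root, apparently through a temporary rise in auxin, and reduces them on new growth. At three days you are mostly counting the older zone, so that is my best bet.

The less likely explanation is that both tests were incomplete, since aba2 retains some ABA and 100 nM may not restore the relevant pool. One experiment should settle that. Treat both genotypes with mock or fluridone plus 0, 0.1, 0.3 or 1 µM fresh ABA, and measure ABA or a responsive transcript such as RAB18 in roots. If ABA status recovers and the jump remains, depletion isn't the explanation. Higher doses inhibit laterals by themselves, so a rescue must narrow the gap between fluridone and mock.

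On the same plates, mark the tips at transfer, record primary growth, count laterals above and below the mark separately and clear about 15 roots per key treatment. An unchanged total of primordia plus laterals above the mark would mean faster emergence, and a higher one extra initiation. Check the auxin explanation by measuring IAA19 transcripts at about four hours or IAA at 8 to 24 hours, using roots alone because shoots can mask the rise. If you want to pursue the cause, a similar response to 1 µM norflurazon would implicate the carotenoid block, and a weaker one in dim light would suggest photodamage. The carotenoid derivative retinal, at about 20 µM, can reverse the changes in both zones, though how it acts is uncertain.

For your manuscript, better support would be rescue of the aba2 branching phenotype itself with low ABA, plus an independent line such as aba3 or a higher-order pyr/pyl mutant. If the reviewer insists on a chemical, try the receptor antagonist antabactin. Abamine, which inhibits NCED, is a less potent and less clean fallback.

I would include the fluridone result and write: "Fluridone increased emerged lateral root number similarly in wild type and aba2, and 100 nM ABA did not reverse this. We therefore could not use it as a specific test of ABA function." Your mutant evidence still stands on its own.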